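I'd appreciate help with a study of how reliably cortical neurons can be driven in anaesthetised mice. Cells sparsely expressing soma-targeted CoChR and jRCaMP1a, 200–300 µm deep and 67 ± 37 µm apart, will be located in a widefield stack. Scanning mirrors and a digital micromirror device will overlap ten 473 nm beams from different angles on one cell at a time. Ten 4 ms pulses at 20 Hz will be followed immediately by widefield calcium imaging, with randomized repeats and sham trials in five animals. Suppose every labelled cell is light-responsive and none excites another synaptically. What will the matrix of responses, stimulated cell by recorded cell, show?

Start with the blue light on its way in. At 200–300 µm, much of it will have scattered, so each target sits in a halo that could excite another cell. However, scattering in cortex is mostly forward, and your ten beams add together at the target while following separate paths above and below it. Sparse expression puts few cells in those paths, and soma targeting removes much of the opsin from passing processes. A neighbour must receive enough light to spike, because subthreshold depolarisation gives little jRCaMP1a signal. With a concentrated region roughly a few tens of micrometres across, that is unlikely at your typical 67 µm spacing at modest power. It is plausible for the closest pairs, especially if the neighbour expresses CoChR strongly.

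Next, spikes become calcium and then fluorescence. The indicator decays slowly enough that imaging immediately after the train loses little, and it is not prone to substantial blue-light photoswitching. The red photons do scatter on their way out, though, so some from the target will land in a neighbour's region of the image. Sham trials cannot reveal this. Since you can resolve the cells in the widefield stack, the leakage should usually be a small fraction of the target's signal, becoming important mainly where images overlap, including cells at different depths. Leakage appears as a scaled copy of the target's trace, centred on the target in a difference image, whereas real recruitment produces a second spot centred on the neighbour.

I would expect a strongly diagonal matrix, with each cell responding reliably when targeted, amplitudes varying with expression and depth, and most other entries near sham levels. Expect a few weaker off-diagonal entries among the closest pairs, roughly within 30–40 µm, which will be optical in origin. Use the lowest power that drives targets reliably, and plot those entries against lateral and axial separation to establish your working resolution.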